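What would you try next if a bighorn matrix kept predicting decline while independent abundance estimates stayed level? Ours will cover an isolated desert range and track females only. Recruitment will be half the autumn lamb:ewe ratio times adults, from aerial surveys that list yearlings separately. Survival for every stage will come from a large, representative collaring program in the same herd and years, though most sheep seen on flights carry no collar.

Best answer: Most people would blame unsuitable survival rates, but yours will be well sampled from the right animals over the right period.

I'd look at the input that relies on telling similar things apart at a distance. A category that absorbs its neighbors makes anything divided by it look scarce. If the model then uses a strict version of that category, the shortfall is built into each time step and compounds.

"Ewe" is probably such a category, since yearling females look nearly adult and yearling males have ewe-like horns. A separate listing catches only those that the crew recognizes. The rest lower your ratio by a different amount on each flight, so your modeled adults could produce too few lambs and send you hunting for a nonexistent cause of decline.

Start by comparing each year's female yearlings with half the preceding year's lambs multiplied by their survival. Given similar coverage, repeated zeros or deficits would support this explanation, without proving it. Matching male and female counts are little comfort, because both can be miscalled.

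Next, recompute every survey as R = lambs / (ewes + female, male and unclassified yearlings). Set female lambs to 0.5 × R × (A + 2Y), with A and Y the adult and yearling females present alongside those lambs. Don't stop at adding Y once, as that leaves the dilution by males uncorrected. The 2 assumes equal numbers of each yearling sex in the surveys, and you need it even though no yearling has a lamb.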